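When does a high score fail to mean what it says? Software that predicts protein partners can look accurate by mostly guessing that proteins bind themselves. Such guesses are right far more often than others, so the score climbs although hardly any new partners are found.

Similarly, memory tests often count rejecting a lookalike picture as noticing a difference. People also reject it when they cannot recall the original, so poorly recalled pictures earn undeserved marks. In both cases, an unrelated tendency adds to the score.

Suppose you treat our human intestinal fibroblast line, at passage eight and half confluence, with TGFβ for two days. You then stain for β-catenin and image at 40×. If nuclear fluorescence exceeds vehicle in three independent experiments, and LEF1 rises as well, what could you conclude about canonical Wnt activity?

Nuclear fluorescence is the score, and cell-wide abundance supplies the easy marks, as self-binding and forgetting do. You could claim activation where there is only more protein. Because that protein cannot be sorted out like self-pairs, you must divide out its contribution.

TGFβ can increase nuclear, cytoplasmic and "active" β-catenin, and LEF1 too, without activating canonical transcription. Results vary between labs, so check as follows.

1. Include secondary-only cells, APC knockdown and non-targeting siRNA.
2. Outline nuclei with DAPI and cells with a whole-cell stain.
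3. Subtract each compartment's background and calculate each cell's nuclear:cytoplasmic ratio.
4. Compare with vehicle, paired by experiment. Expect knockdown to raise the ratio, while TGFβ may lower it slightly.
5. Claim activation only if nuclear intensity and ratio both rise and AXIN2 expression agrees.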